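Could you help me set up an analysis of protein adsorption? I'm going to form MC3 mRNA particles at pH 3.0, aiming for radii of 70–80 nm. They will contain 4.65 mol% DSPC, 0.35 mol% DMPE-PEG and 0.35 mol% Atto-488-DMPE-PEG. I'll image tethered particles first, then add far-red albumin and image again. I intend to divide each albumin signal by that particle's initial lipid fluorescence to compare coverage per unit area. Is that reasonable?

Yes, your denominator measures area. The trouble with this sort of normalization arises when MC3 mRNA particles are labelled with premixed Rhod-DOPE. That signal follows volume, so it gives cargo per unit volume and needs a cube root for sizing. Your fluorophore is on the PEG-lipid, making up half of a 0.7 mol% total, and in your formulation its brightness goes roughly as radius squared.

Here is the plan.

1. Record Atto-488 before adding albumin, as you intend, keeping illumination and exposure constant between fields.

2. Subtract background and correct both channels for bleed-through and any evanescent decay.

3. Divide each initial Atto-488 intensity by the population median to get relative area. Its square root gives relative radius, so a particle at 1.44 times the median brightness has about 1.2 times the median radius.

4. Divide the albumin intensity by the same particle's initial Atto-488 intensity.

Keep the formulation as it is, and report that last quotient as relative albumin coverage.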